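How much happens in a group to which supposedly nothing is done? In mice, a saline injection serves as the control when pain-responsive neurons are tagged. Yet the handling and needle excite neurons too, so labelling too early inflates control counts and obscures the specific response.

In assays of red-cell rupture, buffer alone can break appreciable numbers of cells. Proteins can prevent this, probably by coating surfaces, so a mildly damaging protein may look no worse than buffer. Each baseline contains an unrecognised dose of the outcome.

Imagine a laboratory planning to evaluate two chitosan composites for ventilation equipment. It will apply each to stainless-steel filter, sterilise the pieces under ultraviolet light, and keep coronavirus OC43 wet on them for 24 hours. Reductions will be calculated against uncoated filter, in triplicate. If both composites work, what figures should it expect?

Once again, everything rests on a reference that may be doing something, and anything it does is charged against the treatment. The steel is the counterpart of the needle or buffer. As with the protein, the coating may also suppress the background effect, here by covering metal. Both composites could score around zero and be wrongly dropped.

The size of the problem has to be learned by measurement. For OC43, bare steel filter can remove four to five logs during a wet day, though this is known for only one material, and other viruses can be far less affected.

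The laboratory should recover some bare pieces at once and carry at least three sterile plastic dishes through the same incubation. Decline on plastic represents natural decay, and extra decline on steel exposes the substrate. If that appears, it should dry 75 µL on each surface for about three hours in a safety cabinet, verify that steel and plastic give similar titres, and only then score the composites against steel.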